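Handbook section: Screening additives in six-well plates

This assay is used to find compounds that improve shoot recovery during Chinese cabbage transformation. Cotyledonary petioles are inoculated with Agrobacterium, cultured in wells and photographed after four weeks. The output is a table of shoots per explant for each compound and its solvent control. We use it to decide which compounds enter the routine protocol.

1. Give each compound three separate arms: seed germination, co-cultivation and shoot induction. Dosing only the wells misses anything that must act on the donor seedling.
2. Use 50 µM tenoxicam in the germination medium, and nowhere afterwards, as the reference treatment. It can raise shoot numbers after infection by around two fifths, yet would look useless at either later stage.
3. Set NAA using inoculated petioles, trying the usual level and several higher ones with cytokinin unchanged. Infection can shift the optimum upward.
4. Include uninoculated wells. Infection by itself often halves regeneration, and these show how much a compound restores.
5. Standardise on a two-second dip at an OD600 of 0.2 and three dark days at 23 °C, so that every arm faces the same challenge.
6. Score shoots per explant at 25–30 days, listing positive shoots separately, because extra shoots need not be transgenic.
7. Confirm hits against solvent with three replicates of 50 explants. Include tenoxicam, since support for it is narrow and your genotype may differ.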